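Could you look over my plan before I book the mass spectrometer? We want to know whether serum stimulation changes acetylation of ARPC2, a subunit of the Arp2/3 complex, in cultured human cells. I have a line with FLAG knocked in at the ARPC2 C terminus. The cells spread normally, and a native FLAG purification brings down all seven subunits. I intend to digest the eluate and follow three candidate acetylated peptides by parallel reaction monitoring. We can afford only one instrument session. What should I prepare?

A quick run could report little or no acetylation when native ARPC2 actually carries it. A terminal tag can suppress a modification without disturbing assembly, and no detector can recover a mark the cell never added.

1. Make a line with ARPC2 untagged and FLAG on a stable partner, perhaps ARPC3. Verify good ARPC2 recovery. If only one line fits your session, use this one.
2. Purify intact complexes from starved and stimulated cells, in replicate.
3. Separate the subunits on a gel, then excise, digest and confirm the native ARPC2 band.
4. Divide each acetylated peptide's peak area by the summed areas of several unmodified ARPC2 reference peptides. Your three sites may not represent all its acetylation.
5. If time allows, run ARPC2-FLAG too, and keep using it only if its ratios agree.

This precaution comes from unquantified blots of yeast Shs1, whose acetylation is sensitive to C-terminal GFP and apparently to a 3 kDa epitope. ARPC2 may be unaffected. A partner's tag could also interfere, which a second bait would help reveal.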